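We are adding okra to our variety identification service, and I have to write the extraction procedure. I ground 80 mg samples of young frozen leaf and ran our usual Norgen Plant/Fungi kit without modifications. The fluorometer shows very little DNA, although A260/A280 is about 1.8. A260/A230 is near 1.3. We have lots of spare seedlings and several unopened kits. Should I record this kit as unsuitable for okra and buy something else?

Rejecting the kit now could blame the whole product for one adjustable step. Its CTAB lysis normally runs at 65°C, yet young eudicot crop leaves often give more DNA after ten minutes at room temperature. Gains range from about half as much again to about threefold, and A260/A230 tends to improve.

Heat may dissolve mucilage that then interferes with binding to silica. Okra is rich in mucilage, which makes it a good candidate. However, the mechanism is a hypothesis, the advice comes from one laboratory, and it has not been verified for okra. Settle it this way:

1. Grind young frozen leaves from about ten plants into separate fine powders. Five plants would be too few for a two-sided Wilcoxon signed-rank test ever to reach 0.05.
2. Weigh two 80 mg portions from each powder without letting it thaw.
3. Pipette 500 µL Lysis Buffer L and 1 µL RNase A into every tube and vortex for 20 seconds.
4. Incubate one tube of each pair at about 25°C and the other at 65°C, both for 10 minutes with two or three inversions. Do not let the unheated tubes get cold, as CTAB may come out of solution.
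5. Add 100 µL Binding Buffer I, mix, and allow 5 minutes on ice.
6. Centrifuge through the filter column for 2 minutes at 20,000 × g, then bind, wash and elute as directed.
7. Measure yields by fluorometry. Report exp(mean(ln(unheated yield / heated yield))) alongside the signed-rank result. Analyze okra alone, since pooling species can conceal opposite responses.
8. Inspect a gel for intact high-molecular-weight DNA, and compare A260/A230 with the target of 2.0–2.2.

If the unheated tubes win on yield and purity, co-extracted contaminants are the likely culprit, and your procedure should specify 25°C for okra with this kit. Shop for another only if neither temperature meets your needs.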